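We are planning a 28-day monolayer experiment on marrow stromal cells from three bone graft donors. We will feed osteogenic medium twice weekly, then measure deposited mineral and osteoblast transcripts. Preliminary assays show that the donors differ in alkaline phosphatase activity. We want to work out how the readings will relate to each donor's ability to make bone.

Conventionally, everyone gets 10 mM β-glycerophosphate, but that leaves the dose uncontrolled. Between feeds, free phosphate equals starting phosphate plus release minus uptake and deposition. Release follows alkaline phosphatase, hence donor and culture age, and feeding resets the total. Markers respond to phosphate, so they inherit this variation.

Remove the release term by substituting 3 mM sodium phosphate, pH 7.4. Measure acid-extracted calcium and phosphate colorimetrically. A molar ratio well below 1.63 suggests precipitation that infrared can miss. Results vary between labs, so verify steady phosphate in your spent medium.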